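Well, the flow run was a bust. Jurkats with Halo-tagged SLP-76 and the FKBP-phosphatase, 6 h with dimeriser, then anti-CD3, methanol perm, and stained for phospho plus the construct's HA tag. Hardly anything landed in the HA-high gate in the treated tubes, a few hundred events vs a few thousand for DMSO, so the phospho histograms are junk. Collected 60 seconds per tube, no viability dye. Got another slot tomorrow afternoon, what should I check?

Check today's files first, comparing total events, scatter and the percentage of intact singlets that are HA-high. A timed collection can't distinguish fewer cells from less HA by gate count alone.

If totals match but HA has fallen, and HA is on SLP-76, suspect that the dimeriser is depleting it. Chloroalkane bridges can do this to some Halo fusions without dephosphorylating them, though high expressers could also be dying. An anti-HA blot of equal live cell numbers at 1 and 6 hours, alongside viability, should help. Loss with good viability suggests depletion, while an unchanged band suggests epitope masking, which calls for staining another tag.

If totals are down, it's probably cell loss. Fewer intact cells and more debris suggest toxicity, so reduce the dose or exposure. Low counts with normal scatter suggest lost pellets, so spin at about 800 g for 5 minutes after methanol. Check the time plot for clogs too.

For tomorrow, run DMSO, your current dose and a tenfold lower dose at 1 and 6 hours, plus treated parental cells to test compound toxicity. Add dead-phosphatase or FKBP-only controls if you have them, since HA loss there points to the compound. Count before dosing and fixation, start with 1 to 2 million cells per tube, and add a methanol-compatible fixable viability dye before fixing. Keep an unstimulated control.

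Stop on 5,000 live HA-positive singlets instead of time, and compare phospho within matched HA windows, since less SLP-76 also means less phospho-signal. If HA-high stays depleted, use the intermediate expressers. If SLP-76 fades without dephosphorylation, try bromoTAG and dTAG with non-covalent BDPIC before abandoning the phosphatase.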